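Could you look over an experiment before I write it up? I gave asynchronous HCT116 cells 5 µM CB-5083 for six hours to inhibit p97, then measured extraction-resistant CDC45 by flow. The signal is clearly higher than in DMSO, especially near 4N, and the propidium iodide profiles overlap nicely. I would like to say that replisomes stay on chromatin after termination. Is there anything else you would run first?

Mark the replicating cells with EdU before adding CB-5083, and see whether their DNA content rises during treatment. Your profiles could overlap because hardly anything moved, as this length of p97 inhibition appears to halt every phase. Cells near 4N might then carry CDC45 at unfinished forks.

Give 10 µM EdU for 30 minutes, fix a starting dish, and wash the others into drug or DMSO. Collect at three and six hours, and once more when a pilot says controls have finished S phase. Stain for EdU, DNA and phospho-histone H3.

For undivided labelled cells, track (mean DNA − G1 peak)/(G2 peak − G1 peak). Your controls should go from roughly 0.5 towards 1. Compare that gain, arrival at 4N, return to G1 and mitotic fractions. Check synthesis with a closing EdU pulse in spare dishes.

If progress and synthesis match DMSO, your G2 signal supports the claim. If the cohort falls behind, you may be counting stalled replisomes as well. Confirm by knocking down LRR1 or UBXN7, which can cause retention while sparing synthesis.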